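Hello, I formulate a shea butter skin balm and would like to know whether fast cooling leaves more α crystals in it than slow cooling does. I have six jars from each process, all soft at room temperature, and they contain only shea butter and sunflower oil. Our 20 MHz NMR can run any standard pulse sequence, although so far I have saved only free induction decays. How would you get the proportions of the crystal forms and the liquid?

Avoid fitting one function per phase, which can turn β/β′ signal into apparent α. Record 100 µs of FID plus CPMG echoes, and fit non-negative amplitudes over fixed grids. Confine α Gaussians, exp[−½(t/T)²], to 11–13 µs. Give β/β′ both exp[−½(Bt)²]·sin(At)/(At) terms (A = 0.145–0.190 rad/µs, B calibrated near 0.06 µs⁻¹) and exponentials of 17–45 µs. Add exponentials for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Compare each class's share of the total amplitude between processes. These ranges come from cocoa butter, so confirm your approximate fractions by diffraction.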